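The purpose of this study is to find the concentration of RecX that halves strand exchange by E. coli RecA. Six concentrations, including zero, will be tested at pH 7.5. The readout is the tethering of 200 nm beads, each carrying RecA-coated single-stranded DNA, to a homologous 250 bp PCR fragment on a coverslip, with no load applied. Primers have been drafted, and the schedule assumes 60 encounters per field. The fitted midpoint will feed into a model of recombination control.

An inhibition curve requires an uninhibited reaction clearly above background. A fully paired 250 bp target would be nearly inactive in this format before any RecX was added, making the midpoint meaningless. The substrate will be revised before titration.

1. The 5′-anchored strand will be 250 nucleotides long and wholly complementary to the invader. A 178-nucleotide outgoing strand will occupy its center, leaving 36 nucleotides single-stranded at both ends.
2. Each of the three strands will come from its own PCR, with nested primers for the outgoing strand. The unwanted strand will carry a 5′ phosphate from its primer and be digested with lambda exonuclease.
3. Strands will be gel-purified, and the annealed target purified again. Residual bare anchors could capture beads without exchange and mimic a RecX-resistant fraction.
4. Invaders, joined to beads at their 5′ ends, will be preincubated with 2 µM RecA, 2 mM ATP and ATP regeneration at pH 7.5. RecX will be added on a fixed schedule.
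5. A pilot without RecX will measure wash-resistant tethers per encounter exceeding 200 ms. We will proceed if this approaches 10–20% while ADP, heterologous and RecA-free controls remain at a few percent. This check matters because the expected yields rest on sparse evidence.
6. Displacement will be verified by release of beads placed on the outgoing strand. In the titration, only stable tethers matching a full-duplex motion standard will be products.
7. For 100 uninhibited products, we will schedule 100 / (60 × 0.15 × 0.65), rounded up to 18 fields of 15 minutes, and revise this with pilot values. Every other concentration will receive at least as many.
8. Products per encounter will be fitted to background + amplitude / (1 + ([RecX] / IC50)^h), where h describes steepness. Encounter counts will also be reported, since RecX could change them.

The IC50 will enter the model as a value for short, tailed targets. Exchange on these may begin by assisted annealing, so it will not be assumed to hold for bulk reactions or for long or supercoiled DNA.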